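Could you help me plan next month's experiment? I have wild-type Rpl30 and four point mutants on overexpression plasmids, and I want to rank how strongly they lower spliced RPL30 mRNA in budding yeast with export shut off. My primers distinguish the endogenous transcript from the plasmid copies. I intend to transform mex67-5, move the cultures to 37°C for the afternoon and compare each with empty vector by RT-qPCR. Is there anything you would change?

I would change the strain and shorten the shift. In mex67-5, the nuclear exosome can degrade trapped RPL30 mRNA even with empty vector, so your strong and weak variants could look identical.

Put all six plasmids into mex67-5 rrp6Δ, with wild type and each single mutant as controls. Grow selectively at 25°C to early log phase, save a baseline sample and shift half.

Run empty vector first, sampling at 15, 30, 60 and 120 minutes. An hour is a reasonable guess, but a whole afternoon can deplete spliced RNA even in rrp6Δ. Harvest as soon as old mRNA has largely cleared and the control is plentiful enough to show a severalfold fall.

Rank variants by 1 − S(variant)/S(empty vector), using SCR1-normalised spliced RNA from matching conditions, and compare with the baseline ranking.

This rests on qualitative evidence from one transcript, and other groups' experience is mixed. Before trusting the order, confirm nuclear retention in situ, and check that deleting RRP6 lifts the blocked control and wild-type Rpl30 brings it back down.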